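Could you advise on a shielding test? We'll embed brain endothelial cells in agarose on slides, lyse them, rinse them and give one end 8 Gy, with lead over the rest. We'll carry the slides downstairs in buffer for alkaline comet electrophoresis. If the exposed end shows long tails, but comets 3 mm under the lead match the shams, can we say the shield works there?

Carrying a partly irradiated sample under liquid can make nearby regions look deceptively undamaged. In living monolayers, cells appear to pass a damaging signal outward, and agitation probably dilutes the messengers involved.

That takes intact cells able to receive and release them. Yours are lysed before exposure, so there is no relay for the journey to interrupt. Any radiation-induced breaks come from the dose reaching the DNA and its immediate surroundings, and moving the buffer won't undo them.

Carry the slides as usual. With the exposed end as your positive control, that result would show that the shield keeps direct damage at 3 mm below your assay's detection limit.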